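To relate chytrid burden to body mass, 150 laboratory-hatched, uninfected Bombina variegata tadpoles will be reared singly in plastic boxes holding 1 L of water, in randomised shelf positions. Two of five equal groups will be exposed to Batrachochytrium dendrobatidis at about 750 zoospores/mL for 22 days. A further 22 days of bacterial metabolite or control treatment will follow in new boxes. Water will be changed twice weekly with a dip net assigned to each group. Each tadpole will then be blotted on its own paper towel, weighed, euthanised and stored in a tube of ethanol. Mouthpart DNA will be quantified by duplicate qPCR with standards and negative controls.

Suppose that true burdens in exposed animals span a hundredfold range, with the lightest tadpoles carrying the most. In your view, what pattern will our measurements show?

The shared nets are the first thing I would weigh, since they could carry zoospores between boxes within a group. To even out burdens, that transfer would have to rival what each tadpole already produces on its own mouthparts. A wet net carries roughly a few millilitres into a litre, so the added dose should be small beside an established infection. Separate nets protect the unexposed groups, while new boxes, water changes and individual towels leave little original inoculum or surface carryover to blur a hundredfold range.

I would also consider whether mouthparts represent burden equally across body sizes. In tadpoles, Bd lives in the keratinised jaw sheaths and tooth rows, so you are sampling the right tissue. Differences in dissection or DNA recovery might contribute roughly a severalfold error, far short of erasing your range. Bombina develops quickly, and any animals reaching metamorphic climax would shed those structures as infection moves to the skin. That would be evident at weighing, so note their stage and treat any such animals separately. It should not distort the result for those still larval.

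I expect your measurements to recover the real pattern: Bd loads spanning about two orders of magnitude among exposed animals, highest in the lightest tadpoles, with unexposed groups essentially negative. Plot log load against mass, accounting for metabolite treatment, and you should see a negative slope with some scatter. That slope alone will not tell you whether infection slows growth or small tadpoles are more susceptible, but comparing mass between matching exposed and unexposed groups will test the effect of exposure on growth.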